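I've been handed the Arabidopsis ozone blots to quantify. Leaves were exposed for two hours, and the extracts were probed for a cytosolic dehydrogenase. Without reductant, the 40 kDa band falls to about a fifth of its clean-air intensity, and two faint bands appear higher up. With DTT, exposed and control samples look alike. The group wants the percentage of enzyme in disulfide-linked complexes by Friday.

I could write 80%, but those faint bands hardly account for the loss. Oxidized enzyme might still sit at 40 kDa, unrecognized by our antibody. Adding DTT to the extract would both expose that pool and release complexes, so I need to separate first and reduce afterwards.

That means a diagonal gel. I'll block fresh tissue with N-ethylmaleimide before extraction and run duplicate non-reducing lanes, with ladder mixed in. One set gets blotted. I'll soak the other in 500 mM DTT at 65 °C for 15 minutes, lay the strips across second gels, and run them under reducing conditions before blotting.

From unsaturated exposures, I'll measure the monomer spot on the diagonal, D, and the spots level with it that came from larger species, C. My estimate is C/(C + D).

I must check that recovery plateaus with DTT, that blocking spares antibody binding, and that a known disulfide dimer leaves the diagonal. Masking is inferred from just one protein, so ours may differ. Large complexes can enter gels poorly, so Friday's figure will be approximate.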